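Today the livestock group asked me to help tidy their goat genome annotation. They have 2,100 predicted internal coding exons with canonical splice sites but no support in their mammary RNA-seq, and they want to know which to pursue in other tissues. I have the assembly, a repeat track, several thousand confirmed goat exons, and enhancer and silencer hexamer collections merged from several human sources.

The question I need to ask is how much each prediction differs from its own introns. Genuine exons tend to be richer in enhancers and poorer in silencers than their flanks, whereas most pseudo-exons blend in. Exonic density alone would promote false predictions in favorable regions and bury real ones elsewhere. I expect the flanks to help most with silencers.

My procedure will be as follows.

1. I will flag exons under 46 nucleotides, or beside introns under 126, as outside the method's established range.
2. Working on the sense strand, I will remove the exon's first and last 3 nucleotides.
3. I will extract 100 intronic nucleotides on each side, first stepping over 20 upstream and 6 downstream, where splice signals skew composition.
4. For each collection, I will scan the three pieces separately and mark the covered positions, counting overlaps once.
5. I will calculate the marked fraction of the exon, De, and of the pooled flanks, Di.
6. I will record (De − Di) / max(De, Di), entering zero if both fractions are zero. Positive values for enhancers and negative values for silencers support a prediction.

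Support for this approach comes from human exons, so I must check it in goat. I will score the confirmed exons alongside repeat-free intronic pseudo-exons with good splice sites. As a rough human guide, real exons should average +0.25 for enhancers and −0.4 for silencers, and pseudo-exons about zero. I will cross-validate cutoffs, starting at +0.14 and −0.22.

Goats lack the antisense Alu elements that mimic silencer contrast in humans, but I will inspect predictions in their own repeats separately as a precaution.

For one ordered list, I can try logistic regression on both contrasts plus splice-site strength. That combination is unproven, so it must beat exon-only scoring on held-out examples. Weak scorers will stay on file, since young or rarely included exons often stand out less.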